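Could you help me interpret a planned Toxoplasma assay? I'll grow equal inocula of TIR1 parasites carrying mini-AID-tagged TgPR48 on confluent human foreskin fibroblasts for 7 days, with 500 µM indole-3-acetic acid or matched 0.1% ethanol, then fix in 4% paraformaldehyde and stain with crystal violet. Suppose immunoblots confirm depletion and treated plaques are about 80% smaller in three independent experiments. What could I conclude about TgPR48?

If the conclusion that TgPR48 supports growth proved wrong, the likeliest culprit would be an effect of auxin unrelated to degradation. The ethanol wells control for solvent and the blot confirms depletion, but neither shows what a week of indole-3-acetic acid does to the parasites or fibroblasts.

To explain the result, that toxicity would have to remove most of the plaque area. This is unlikely, because 500 µM is the usual concentration for this system and is well tolerated by TIR1 parasites and confluent fibroblasts over a plaque assay. Untagged TIR1 parasites with and without auxin would confirm this cheaply. The tag could also impair TgPR48, but both groups carry it, so it could at most sensitise the line and would not itself explain the auxin response.

The supported conclusion is that TgPR48 is needed for normal lytic growth of tachyzoites in fibroblasts. Plaques accumulate several rounds of invasion, replication, egress and movement, so their size does not identify the defective step. Nor does it establish strict essentiality, since small plaques could reflect either residual protein or slow growth without it. Short replication, invasion and egress assays would locate the defect, and rescue with a non-degradable copy would secure the attribution.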